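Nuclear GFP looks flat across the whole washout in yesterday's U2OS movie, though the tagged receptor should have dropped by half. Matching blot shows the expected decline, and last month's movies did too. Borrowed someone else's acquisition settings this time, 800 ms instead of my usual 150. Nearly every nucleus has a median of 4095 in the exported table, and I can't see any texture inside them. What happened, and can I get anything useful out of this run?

You saturated the camera. A value of 4095 is the ceiling for 12-bit data, and 800 ms collects over five times your usual signal. Even after halving, the nuclei would be about 2.7 times your normal starting brightness, so they could stay clipped throughout. Your blot suggests the washout worked.

Clipped intensities can't be recovered, but a few things are worth checking:

- Open the raw files. If the camera recorded 16 bits and only the export clipped them, you can simply remeasure.
- Look for nuclei with no saturated pixels throughout. They can support the trend, although they are a biased set of low expressers.
- Use the movie for tracking, counts or division timing, bearing in mind the extra light dose and that saturation inflates nuclear outlines.

For the decay curve, repeat with your own settings at 150 ms, checking that illumination power, gain and binning have been restored too. Before starting, put the brightest nuclei at around 2000 to 3000 counts, then keep everything fixed. Include a well without washout to measure bleaching, and subtract background before normalizing each nucleus to its starting value.

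Turn on the saturation indicator during setup, since an autoscaled display can make clipped images look fine.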